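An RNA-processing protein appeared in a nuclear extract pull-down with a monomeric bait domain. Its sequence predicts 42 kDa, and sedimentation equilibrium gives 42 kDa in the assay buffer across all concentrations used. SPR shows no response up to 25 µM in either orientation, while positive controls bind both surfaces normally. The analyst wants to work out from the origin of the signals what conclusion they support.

SPR response is proportional to surface mass. A noncovalent assembly of n identical subunits, tethered once, therefore leaves 1/n of its signal after dissociation. Assembly can bury a site that free subunits displayed in lysate, which is why a negative dimer warrants an acid pulse, verified halving and another bait injection.

Here n = 42/42 = 1. No subunit can leave, and no subunit interface can be uncovered. The existing runs already tested the monomer on working surfaces, so report no detectable direct binding under these conditions and drop the hit.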